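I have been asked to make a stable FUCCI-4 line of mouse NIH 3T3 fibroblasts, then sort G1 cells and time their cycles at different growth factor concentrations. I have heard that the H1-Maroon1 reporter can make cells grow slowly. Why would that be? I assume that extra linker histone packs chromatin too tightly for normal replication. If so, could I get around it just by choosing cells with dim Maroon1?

I am getting ahead of the evidence. Stable lentiviral H1-Maroon1 may slow U2OS, but neither the size nor the cause of the slowdown is settled. My chromatin explanation is a guess, and the amount of virus or the selection could be responsible instead. Picking dim cells would stake the line on that guess.

Deletion is cheap, and Cdt1, SLBP and Geminin cover G1, S, G2 and M in U2OS and MCF7, so I will make it my starting point in 3T3 too. Before packaging, I will excise the marker from the mTurquoise2-SLBP plasmid with EcoRI, religate the gel-purified backbone and have the junction sequenced.

My G1 gate will take low Geminin, low Cdt1 and moderate SLBP. It will omit cells brightest for both Cdt1 and SLBP, which show quiescence or senescence markers in those two human lines.

Before sorting, I will count my line next to untransduced 3T3 for three to four days. If it trails, I will rework viral dose, selection and the remaining reporters. If it keeps up, I will start the growth factor series.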